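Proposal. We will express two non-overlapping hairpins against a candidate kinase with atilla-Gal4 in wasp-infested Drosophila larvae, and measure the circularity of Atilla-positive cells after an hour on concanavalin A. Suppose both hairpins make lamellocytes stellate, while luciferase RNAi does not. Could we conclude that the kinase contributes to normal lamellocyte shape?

Review. This silences a gene late in a rapidly forming cell, which probably leaves some protein behind and can conceal a defect. That is why lamellocyte screens are better run with Tep4-Gal4, a progenitor driver that is also stronger than atilla-Gal4 in lamellocytes and spares plasmatocytes. It is also why they need frl, Rac2 or Cdc42 controls, since WAVE or Arp2/3 knockdown shows no shape defect.

Concealment, however, misleads only when cells look normal or when you measure the full size of an effect. You ask whether a visible defect implicates the gene. Leftover kinase could soften that defect but could not create it. Keep atilla-Gal4, and if both hairpins agree, draw the conclusion as written.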